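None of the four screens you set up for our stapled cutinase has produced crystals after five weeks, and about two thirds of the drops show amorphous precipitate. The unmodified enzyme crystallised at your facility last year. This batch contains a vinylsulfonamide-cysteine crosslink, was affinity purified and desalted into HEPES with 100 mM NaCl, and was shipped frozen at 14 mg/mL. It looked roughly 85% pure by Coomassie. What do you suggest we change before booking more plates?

I would add a size-exclusion step before booking more plates. At 85% purity, heterogeneity is the likeliest obstacle. Besides host proteins, you may have covalent dimers and larger species formed when the vinylsulfonamide reacts with another molecule. These carry the tag, so they survive both affinity purification and desalting.

First, run a reducing gel and anti-tag blot beside the unmodified enzyme. Tagged bands at multiples of the monomer mass indicate crosslinked oligomers, while untagged bands suggest host proteins. Then purify on Superdex 75 or equivalent in 20 mM HEPES pH 7.5, 150 mM NaCl, keeping only the centre of the monomer peak. Aim for over 95% purity, adding ion exchange if needed, and start with enough protein to lose half. If oligomers are abundant and you used a His tag and nickel, that route may be promoting them, so compare an untagged construct purified by ion exchange.

Incomplete stapling is the next possibility, since open molecules can keep crosslinking in the drop. This addition does not change the mass, so check closure by peptide mapping, or by intact mass after iodoacetamide treatment under denaturing conditions. Omit reductant to preserve the native disulfides. If much remains open, try an overnight incubation below 0.5 mg/mL at pH 8 to 8.5 and room temperature before the column. Failing that, chloroacetamido-phenylalanine may close more fully at the same site.

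Freezing or excessive concentration could also contribute. Compare fresh and thawed samples by dynamic light scattering, and ship on wet ice if thawing causes aggregation. Precipitate in two thirds of the drops is on the high side, so run a precrystallisation test on the cleaned protein and spin it just before setup.

I would then book just two plates, each with drops at about 7 and 12 mg/mL: one broad screen and one grid around last year's condition, including unmodified enzyme as a control. Microseeding from unmodified crystals is well worth trying, as they often nucleate a close variant. If clean, closed monomer still fails, check whether the staple sits at a packing contact in the old crystal form, then screen more widely or move it.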